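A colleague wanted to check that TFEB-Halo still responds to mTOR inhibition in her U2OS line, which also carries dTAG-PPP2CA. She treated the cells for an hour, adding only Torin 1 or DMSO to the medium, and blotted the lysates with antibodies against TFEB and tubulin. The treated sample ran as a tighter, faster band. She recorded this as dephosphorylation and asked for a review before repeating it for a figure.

Most people would compare the lanes and read the faster band as less phosphorylated TFEB, and that reading is right here.

Extra validation is needed when a bifunctional compound recruits a tagged phosphatase to a tagged target. Chloroalkane bridges between HaloTag and dTAG can deplete the Halo fusion without detectably dephosphorylating it. The band then fades in place as the dose rises, and a phospho-specific blot gives a false impression of success. Her cells carry both tags, but they received only a kinase inhibitor or its solvent. No bridge was present, so she has no reason to build recruitment control lines or change tags.

She can finish the figure in the ordinary way.

1. Seed the cells at equal density and give all wells fresh complete medium on the same schedule, since nutrient supply affects TFEB phosphorylation.

2. Repeat the one-hour treatment at the same Torin 1 concentration, matching DMSO across wells.

3. Rinse quickly and lyse on ice with protease and phosphatase inhibitors. Measure the protein concentration and load equal amounts.

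4. Run treated and vehicle samples side by side, far enough to separate the upper smear from the faster form.

5. Probe for TFEB and tubulin, using unsaturated exposures. Probe for phosphorylated and total S6 kinase as the usual check that mTOR was inhibited.

6. Divide the signal in the faster form by the whole TFEB signal in that lane, keeping the same boundaries throughout. Plot the paired values from three independent cultures beside a representative blot.

If the shift repeats, she can report that mTOR inhibition reduces phosphorylation of the fusion. Her notebook entry can stand as written.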